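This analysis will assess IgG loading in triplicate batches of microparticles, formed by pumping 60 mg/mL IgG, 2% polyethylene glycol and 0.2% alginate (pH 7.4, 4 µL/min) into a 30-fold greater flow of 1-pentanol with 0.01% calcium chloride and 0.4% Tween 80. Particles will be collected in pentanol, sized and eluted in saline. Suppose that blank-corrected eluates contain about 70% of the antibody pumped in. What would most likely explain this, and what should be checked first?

A recovery of about 70% will most likely mean that the remaining antibody was left in incompletely dissolved particles or lost with material sticking to tubing and collection vessels. The first check will be the residue after saline elution. We will treat it with citrate or EDTA to break up the calcium alginate, assay the released protein, and dissolve any remaining solid in SDS for a compatible protein assay against matched blanks.

Leaching into the pentanol before the droplets solidify might seem an alternative, given the large solvent excess. However, explaining the shortfall this way would require roughly 0.6 mg/mL IgG in the organic phase. IgG is a large, charged, hydrophilic protein that is essentially insoluble in pentanol, and 0.4% nonionic Tween 80 is very unlikely to carry that much. It is water that moves into the solvent, concentrating and solidifying the protein within each droplet. Leaching is therefore not a credible explanation for the missing 30%.

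Protein found in the chelator extract will indicate entrapment in the gel, while protein recovered only with SDS will suggest aggregation. Either will count as loaded but not eluted. If the residue contains little, we will rinse and assay the tubing and vessels, and account for start-up volume, fine particles lost during collection and aliquots taken for sizing. The 70% will be reported as elutable recovery, with its spread across the three batches, and as a lower bound on encapsulation efficiency.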